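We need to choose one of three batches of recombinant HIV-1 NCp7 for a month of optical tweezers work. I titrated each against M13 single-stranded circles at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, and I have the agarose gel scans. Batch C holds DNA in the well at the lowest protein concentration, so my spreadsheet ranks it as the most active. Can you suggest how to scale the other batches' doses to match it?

Redo the ranking before scaling anything. In this buffer, functional NCp7 compacts individual circles, making them run faster than free DNA. Well retention reports a separate aggregation step, which even a mutant unable to bind zinc can cause. For each batch, find the concentration giving the fastest discrete band, expected near one protein per 8–10 nucleotides, or 0.30–0.38 µM here. Prefer a batch that reaches this state cleanly. If C only aggregates, recheck its concentration and repeat with both partners diluted at the same ratio before trusting it.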